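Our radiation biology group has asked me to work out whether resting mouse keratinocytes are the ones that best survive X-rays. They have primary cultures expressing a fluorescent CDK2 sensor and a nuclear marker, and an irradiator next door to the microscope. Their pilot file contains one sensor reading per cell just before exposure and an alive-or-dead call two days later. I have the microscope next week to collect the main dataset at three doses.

One reading won't be enough. Irradiated cells often leave the cycle, and if leaving protects them, they will raise the survival of the group I had called cycling. Should half switch and do as well as resting cells, I would see only half the true advantage. Above all, I need to know what each cell does after exposure.

I'll image every 12 minutes, from 16–24 hours before irradiation until 48 hours after, measuring cytoplasmic over nuclear signal in every cell and its progeny. Each cell present at exposure defines a lineage. It is already quiescent if CDK2 is low then, converting if it later yields low daughters or loses activity without dividing, and persistent if it stays active to death or the movie's end.

My provisional cutoffs will be 0.5 or less from three hours after anaphase for daughters, and a decline below 0.6 for undivided cells. I'll adjust these using sham-irradiated wells and write down how to treat mismatched sisters before looking at outcomes.

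A nucleus that condenses without dividing counts as a death, and a lineage ends when none of its members remain. For every dose I'll present class proportions, three Kaplan–Meier curves and the simple before-exposure split. Large families are harder to extinguish, so I'll recalculate with weights halved at each division.

I also mustn't credit converters merely for living long enough to convert. I'll choose a time when most switching is over, classify the cells still alive, and compare deaths from there onward, ignoring any terminal collapse of the signal.

Finally, I'll request p21-knockout keratinocytes, verify that they fail to become quiescent, and compare them with wild type under both X-rays and sham. Excess radiation death would support protection without proving it, since p21 does other things.

Evidence for this approach outside one epithelial line is thin. If my traces show little switching, two groups will do. Long-term regrowth needs its own assay.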